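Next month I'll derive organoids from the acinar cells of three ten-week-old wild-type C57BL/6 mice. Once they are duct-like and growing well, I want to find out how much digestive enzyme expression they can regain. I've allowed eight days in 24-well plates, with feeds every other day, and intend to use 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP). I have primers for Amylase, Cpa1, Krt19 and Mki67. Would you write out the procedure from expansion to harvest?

Take both dexamethasone and PPP out at the day 4 feed. Four days with them and four without strongly induces Amylase and Cpa1 mRNA, whereas adding them at every feed sacrifices that late induction. Beyond day 4, dexamethasone lowers both transcripts and PPP lowers Amylase.

1. Establish each line from acinar clusters rather than single cells, and use it at an early passage. Both choices improve recovery.
2. Expand with 50 ng/mL EGF, 4 µM CHIR-99021, 0.25 µM CP-673451, 0.5 µM A83-01 and 10% R-spondin1 conditioned medium. Lines grown in 10% serum or EGF plus bFGF recover poorly.
3. Make an EGF-free base from Advanced DMEM/F12, B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.
4. Save day 0 RNA from each line. On days 0 and 2, feed with base containing 10 µM dexamethasone and 0.2 µM PPP. Give control wells base with matched vehicle.
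5. On day 4, remove all the medium and replace it with base alone. Feed with base again on day 6. All its supplements stay in, and nicotinamide is particularly important.
6. On day 8, measure Amylase and Cpa1 against each mouse's baseline and control wells. Lower Krt19 and Mki67 are no proof of maturation, as they also drop under continuous treatment.

Expect recovery to be incomplete. The benefit is established for transcripts in this medium, so any claim about secretion needs its own assay. Four days works, though it may not be the ideal length.

It is possible that the signals that launch redifferentiation later oppose enzyme expression, but stress or cell loss from prolonged dosing has not been excluded. Your procedure is the same either way, so prepare drug-containing medium for the first two feeds only.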